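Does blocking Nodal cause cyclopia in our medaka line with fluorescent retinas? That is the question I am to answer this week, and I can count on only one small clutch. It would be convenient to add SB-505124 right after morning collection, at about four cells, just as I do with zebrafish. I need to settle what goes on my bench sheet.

That convenience could cost me my only clutch. Medaka can fall to pieces when Nodal inhibitor goes in before blastula. Nobody knows why, and the evidence is slight and only from Cab, but I should allow for the risk in our line. Treatment from blastula frequently produces cyclopia, so I do not need the earlier hours. If I ever do, I will pilot both starts on spare siblings with solvent controls. This week I will wait for blastula, stage 11, add 7.5 µM, and check the eyes at 45 hours after fertilization.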